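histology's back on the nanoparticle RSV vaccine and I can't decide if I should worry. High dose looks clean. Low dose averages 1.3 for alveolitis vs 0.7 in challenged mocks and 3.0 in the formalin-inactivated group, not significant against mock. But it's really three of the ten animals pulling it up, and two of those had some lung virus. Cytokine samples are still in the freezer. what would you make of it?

I'd treat it as a possible enhancement signal, though it isn't proof. If the other seven resemble mocks, those three average about 2.7, close to your formalin-inactivated group. Partial protection at a low dose is where enhancement would appear, and a nonsignificant group mean doesn't clear it.

1. Have the slides reread blind for cell type and distribution. Alveolar neutrophils or eosinophils resembling the positive controls would worry me, while mostly lymphocytic cuffing would favor ordinary clearance. Check inflation and necropsy order too.
2. Run the cytokines across all groups, including IL-4, IL-5, IL-13 and interferon gamma. Look at individuals, since averaging will hide a Th2 shift in three animals.
3. Plot alveolitis against lung virus and prechallenge antibody. Binding antibody with poor neutralization, and more inflammation than mocks despite less virus, would add concern. Run RT-qPCR on the virus-negative animal, which may have cleared its infection.

If those three have granulocytic alveolitis and Th2 cytokines, raise it with your safety lead and revisit the antigen conformation and adjuvant before advancing. If they resemble mocks on both, I'd be largely reassured. For a mixed result, or a vaccine intended for RSV-naive infants, repeat with 15 to 20 animals each at this dose and a lower one, plus the same controls and a vaccinated, unchallenged group.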